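Watching neutrophils swallow beads offered by micropipette, you could conclude that antibody and complement coatings work equally well. Yet when these white blood cells mix freely with beads, many complement-coated ones stay outside. The pipette's prolonged contact possibly helps the poorer coating through.

Honeybees invite a similar error. After training on a blend, they can respond equally to each odour at full strength, probably because even a faint memory then suffices. Dilution reveals unequal learning. Both tests make success so easy that different candidates score alike.

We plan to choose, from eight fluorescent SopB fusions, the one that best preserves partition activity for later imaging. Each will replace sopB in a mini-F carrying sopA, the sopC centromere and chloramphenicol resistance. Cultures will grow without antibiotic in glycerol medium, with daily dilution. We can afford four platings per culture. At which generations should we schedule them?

A schedule depends on the loss rates, and so on whether this contest can separate partly working candidates at all.

| | Candidates | Score | Lenient setting |
|---|---|---|---|
| Neutrophils | Coatings | Engulfment | Pipette delivery |
| Bees | Odour memories | Response | Strong odour |
| Mini-F | Fusions | Retention | Genes beside centromere |

Substantially weakened SopB mutants are nearly stable in this arrangement, so suspect that a damaged fusion could tie for first place. Only the pattern is shared: why mini-F behaves this way is unknown. Supplying its proteins from elsewhere expands effects of sixfold or less to between about 240- and 1,000-fold.

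Before fixing dates, also put each operon on a compatible low-copy vector, paired with a sopC plasmid free of partition and killing genes. Check full stabilization with untagged wild type, include empty vector, and select only for the supply vector. Since 5% loss per generation halves the plasmid-bearing fraction in about fourteen generations, start with platings near 0, 10, 25 and 60. Rank the fusions by loss relative to wild type in this layout.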